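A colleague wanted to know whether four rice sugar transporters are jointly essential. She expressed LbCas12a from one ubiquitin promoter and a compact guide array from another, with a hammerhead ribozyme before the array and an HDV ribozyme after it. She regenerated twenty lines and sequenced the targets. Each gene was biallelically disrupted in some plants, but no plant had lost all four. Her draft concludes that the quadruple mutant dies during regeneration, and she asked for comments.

Her crRNAs share one pair of ribozymes, and that could explain the missing genotype. Such arrays can edit poorly in stable rice even with their own strong promoter, although Cas12a can process them. If complete knockouts were healthy but arose in one line in ten, twenty lines would contain none about 12% of the time. The lethality claim is premature.

She should rebuild the same spacers as tandem hammerhead-crRNA-HDV units and retain the separate Pol II guide cassette. That combination can make nearly all lines biallelic at four sites, whereas either feature alone falls short.

Support for this design comes from few guide sets in warm rice culture, and other groups have had mixed outcomes. She should therefore run both constructs side by side, with at least 30 independent lines each, and distinguish biallelic sites from monoallelic, chimeric and wild-type ones. A living plant with null mutations in all eight alleles would refute her conclusion. If triple knockouts become common in every combination while quadruples stay absent, lethality becomes much more credible.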